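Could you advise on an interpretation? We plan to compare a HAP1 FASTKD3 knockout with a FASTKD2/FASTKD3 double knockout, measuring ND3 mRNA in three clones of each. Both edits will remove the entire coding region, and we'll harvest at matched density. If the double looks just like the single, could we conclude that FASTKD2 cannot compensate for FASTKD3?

A surviving truncated protein would ordinarily be my worry, but whole-gene deletions exclude that.

Your inference, though, rests on a second deletion making no difference. That happens when the product is irrelevant, and equally when it was never being made. Clones descended from one parent can't separate those explanations.

Wild-type HAP1 can lack detectable FASTKD2, although findings vary among laboratories. If yours does, both genotypes lack the same two proteins, and you'd be rejecting compensation without having tested it.

Check your parental cells for all six FASTK members by RT-PCR and immunoblot, with 143B as a positive control for FASTKD2. Include enriched mitochondria and a mitochondrial loading control. If FASTKD2 is absent, express it in both the parent and the FASTKD3 knockout, and see whether the knockout's effect shrinks. If it's present, blot the family in the edited clones before concluding anything. Relatives can move in either direction, and FASTKD3 loss can lower FASTKD5.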